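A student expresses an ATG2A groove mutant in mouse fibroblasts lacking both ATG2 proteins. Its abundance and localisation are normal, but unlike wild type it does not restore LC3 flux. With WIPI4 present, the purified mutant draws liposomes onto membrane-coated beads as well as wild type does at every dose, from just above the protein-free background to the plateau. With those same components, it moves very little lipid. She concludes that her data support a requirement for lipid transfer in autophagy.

1. How does a failed rescue like this arise? The mutation removes an activity that cells need. ATG2A both tethers membranes and transfers lipid, so the result is ambiguous when tethering is impaired or untested.

2. Does that ambiguity apply here? It does not. The mutant captures liposomes normally, even below saturation, under the conditions in which its transfer fails.

3. What should she report? She should keep her conclusion that the data support a requirement for lipid transfer. She needs neither a tethering caveat nor another tethering experiment.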